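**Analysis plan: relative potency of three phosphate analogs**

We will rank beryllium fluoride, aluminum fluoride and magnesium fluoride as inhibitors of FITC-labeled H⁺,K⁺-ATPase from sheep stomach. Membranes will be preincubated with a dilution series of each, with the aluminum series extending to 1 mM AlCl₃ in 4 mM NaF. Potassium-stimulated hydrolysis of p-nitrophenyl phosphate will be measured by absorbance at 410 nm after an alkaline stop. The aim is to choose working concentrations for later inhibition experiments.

The natural first choice is to fit an inhibition curve for each of the three analogs and compare midpoints, and that is appropriate here. Aluminum fluoride becomes a problem when the fluorescence of this labeled enzyme is read as conformation, because it causes a large drop that seems to be artifactual. Our measurement is the absorbance of released p-nitrophenol and does not use the label's emission. The labeled enzyme also retains close to normal sensitivity to all three analogs.

The analysis will proceed in the ordinary way.

1. We will subtract a matched zero-time blank from each reading and correct for spontaneous substrate hydrolysis using wells without enzyme.
2. We will convert absorbance to product with p-nitrophenol standards in the same stop solution, using an incubation over which product accumulates linearly.
3. We will subtract the rate without potassium and express the remainder as a percentage of the uninhibited control. Preincubation time, pH, temperature and substrate concentration will be the same throughout.
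4. We will include controls containing fluoride and assay magnesium without aluminum or beryllium, so that background inhibition by magnesium fluoride is accounted for.
5. We will fit each series to activity = bottom + (top − bottom)/(1 + (concentration/IC₅₀)ⁿ), where n is the slope factor. We will state which component was varied and report its nominal concentration, since each mixture contains several complexes.
6. We will average log IC₅₀ across independent membrane preparations and report confidence intervals for the differences between analogs. Any series that fails to bracket its midpoint will be repeated over an adjusted range.

Working concentrations will be taken from the region where each curve reaches full inhibition. All three analogs, including aluminum fluoride, will enter the ranking on the same terms.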